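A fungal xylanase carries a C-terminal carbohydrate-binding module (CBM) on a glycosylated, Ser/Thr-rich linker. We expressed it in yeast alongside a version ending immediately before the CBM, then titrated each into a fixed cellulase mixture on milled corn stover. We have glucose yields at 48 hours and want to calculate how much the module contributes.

Let F, L and C be the molar doses giving equal glucose for the full-length enzyme, domain plus linker, and bare domain. Your experiment measures L/F, and

L/F = (C/F) × (L/C).

A leftover linker that hinders hydrolysis makes L/C exceed one, inflating the apparent benefit, possibly severalfold. Therefore, also express the bare domain in yeast, ending a few residues beyond its last helix, since tighter cuts may destabilize it. Titrate all three and report C/F as the net benefit of CBM plus linker. Evidence varies between laboratories, so check L/C yourself.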